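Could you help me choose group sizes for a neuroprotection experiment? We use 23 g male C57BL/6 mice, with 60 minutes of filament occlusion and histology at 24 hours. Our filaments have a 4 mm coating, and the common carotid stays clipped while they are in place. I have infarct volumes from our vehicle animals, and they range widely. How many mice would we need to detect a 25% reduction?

Fix the surgery before calculating, because it may be creating much of that spread. In roughly half of C57BL/6 mice, the posterior cerebral artery depends on carotid flow. Your clip can starve it, and your long coating can block its origin. Affected animals develop about twice the lesion volume. Look for hippocampal and thalamic damage in your existing slices.

Then run a fresh pilot with three changes together. Keep the common and internal carotids open, entering through the external carotid stump. Tie the pterygopalatine artery during occlusion to limit collateral supply. Use a 1.5 mm coating of 0.23 mm diameter. Confirm a Doppler fall above 80%.

Express each infarct as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume. For 80% power at two-sided 5% significance, you need approximately 16 × (CV/0.25)² mice per group, where CV is the pilot's standard deviation divided by its mean. Allow extra for losses.

Laboratories disagree about the benefit, so verify that posterior damage disappears in your pilot.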